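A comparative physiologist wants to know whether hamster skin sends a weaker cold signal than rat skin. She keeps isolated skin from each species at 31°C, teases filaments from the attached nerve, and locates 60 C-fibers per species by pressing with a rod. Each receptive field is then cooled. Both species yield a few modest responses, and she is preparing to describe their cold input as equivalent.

Search both species again with ice held just above skin kept at 33–35°C. The need follows from sampling. A class with frequency p escapes n independent draws with probability (1 − p)ⁿ. Setting this to 0.05 gives p ≈ 3/n, so 60 units can miss a class comprising 5%, even if it is mechanosensitive. Total input is fiber number times firing, so rare, vigorous fibers could distinguish the species. Ice reveals them quickly, and warmth keeps their thresholds below baseline. Because ice favors strong responders, estimate prevalence from rod-found units only.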